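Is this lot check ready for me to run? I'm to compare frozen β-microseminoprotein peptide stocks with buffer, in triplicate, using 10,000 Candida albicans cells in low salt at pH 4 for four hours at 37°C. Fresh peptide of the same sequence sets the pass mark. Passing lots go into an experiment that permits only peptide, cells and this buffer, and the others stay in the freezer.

An unusually hardy culture could make every lot look weak, but the fresh peptide would reveal that.

More subtly, a test of stored material can't tell damage from reversible blockage. These peptides can lose killing in storage, probably by binding trace calcium, and regain it with EDTA, so this comparison can make a recoverable lot look dead.

That only misleads if recoverable activity is of use to me. Our experiment allows no additives, so a lot that needs a chelator would fail there too, and nothing is being thrown away. Activity as stored is exactly what I need to measure. I'll run the plan as written, calculate killing against buffer, and choose the lots that reach the mark.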